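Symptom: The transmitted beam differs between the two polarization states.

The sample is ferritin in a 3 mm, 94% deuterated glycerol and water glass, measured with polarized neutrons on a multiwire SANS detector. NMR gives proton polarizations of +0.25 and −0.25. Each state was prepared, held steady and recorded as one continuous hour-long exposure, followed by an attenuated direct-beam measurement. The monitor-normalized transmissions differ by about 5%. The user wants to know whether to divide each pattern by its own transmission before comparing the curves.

Likely cause: This is the real spin dependence of the sample's transmission.

What to rule out: A beam spot can be misleading in cyclic measurements, where a multiwire detector is stepped repeatedly through time frames. The detector may then add a frame-locked modulation of several parts in 10,000, which imitates a transmission change and spreads along the wires to low Q. In that case, you avoid normalizing frames by the spot and subtract the time-dependent part of an identically cycled blank.

These data are single exposures of steady states, so there is no frame cycle for such a modulation to follow. The size of the change also makes sense. For this thickness and deuteration, ΔT/T ≈ 0.1ΔP, and ΔP = 0.5 predicts about 5%.

Action: Proceed with the standard reduction. Normalize each exposure to the incident monitor, divide by its own transmission, and apply the usual empty-cell and detector-efficiency corrections. Subtract the solvent background appropriate to each polarization, then average radially and compare the curves. No cycled blank is needed.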